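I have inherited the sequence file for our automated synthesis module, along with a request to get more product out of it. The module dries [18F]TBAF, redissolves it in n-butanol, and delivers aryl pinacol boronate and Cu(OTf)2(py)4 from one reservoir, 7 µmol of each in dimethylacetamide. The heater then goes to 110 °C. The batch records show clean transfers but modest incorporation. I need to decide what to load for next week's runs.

I could load extra boronate, but that shared reservoir would still deny copper any time alone with fluoride, which can cost half the conversion at this scale. I need two reservoirs. The first will deliver only copper solution to the redissolved [18F]TBAF. I'll program five minutes of stirring, making sure the reactor has cooled to room temperature after drying. The second will then deliver boronate, and heating follows. Support for this is limited, so I'll alternate the old and new sequences over several batches before touching the precursor amount.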